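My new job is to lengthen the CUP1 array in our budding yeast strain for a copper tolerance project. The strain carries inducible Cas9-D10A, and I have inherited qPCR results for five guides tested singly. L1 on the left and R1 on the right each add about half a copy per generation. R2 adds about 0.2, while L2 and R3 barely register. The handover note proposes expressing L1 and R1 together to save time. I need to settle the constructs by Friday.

L1 and R1 are equally strong, and they sit on opposite flanks. Such pairs can give less than the sum of their solo gains, or even fail. Simultaneous breaks may obstruct repair, although that is unproven.

My first choice is L1 with R2, whose rate falls within the suggested starting range of a third to half of the strong guide's. I will also build L1 with R3, because a nearly silent guide can multiply its partner's effect. Few pairs underpin this advice, so L1 with R1 stays as a comparison.

Position changes strength, so I will remeasure the singles in the finished strain, alongside the pairs and a no-guide control. Each gets three cultures induced for three days. The rate is (final copies − initial copies) / generations, with generations summed as log2(final density / initial density) over passages. Synergy is the pair's rate divided by the summed solo rates, but I will choose by absolute gain, since tiny solo rates inflate ratios. Long reads and copper tolerance will decide which clones I keep.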